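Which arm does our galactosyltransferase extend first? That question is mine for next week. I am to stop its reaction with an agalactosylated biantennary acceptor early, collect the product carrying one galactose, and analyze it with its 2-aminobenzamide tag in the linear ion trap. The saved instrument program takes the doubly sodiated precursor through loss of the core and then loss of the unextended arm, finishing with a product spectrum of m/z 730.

The usual shortcut reads a leading 60 Da loss as 1→6 and a leading 90 Da loss as 1→3, but with this program both products would lead with 90 Da. Taking the 3-arm off 6-G1 last roughly doubles that loss relative to the 60 Da loss. I could end up crediting the enzyme with a 3-arm preference whichever arm it favors.

So I will write a second program that sheds the unextended arm before the core, and tabulate m/z 670, 640 and 610 from both. Galactose on the 6-arm should give close to 4:6:1 with the saved program and 5:3.5:1 with the new one. Galactose on the 3-arm should leave m/z 640 at least five times higher than either companion with both programs.

It would be tempting to read anything else as the enzyme using both arms. Before saying that, I would have to look for same-mass fragments and calibrate against pure 6-G1 and 3-G1. I will name a preferred arm once the two programs support the same product.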